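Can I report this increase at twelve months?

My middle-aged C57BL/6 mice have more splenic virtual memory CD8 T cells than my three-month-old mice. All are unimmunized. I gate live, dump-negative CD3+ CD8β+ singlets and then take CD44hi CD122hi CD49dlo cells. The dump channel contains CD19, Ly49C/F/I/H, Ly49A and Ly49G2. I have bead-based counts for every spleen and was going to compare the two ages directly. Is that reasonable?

Yes, compare them directly. A midlife increase can be inflated when this gate includes Ly49+ regulatory CD8 T cells, which peak at about that age. Your dump channel already removes Ly49+ cells, however, so you have counted the Ly49− virtual memory population and have nothing to subtract.

Treat each mouse as one replicate, and report frequencies and cells per spleen, with confidence intervals for the age difference. Reports on the regulatory cells' age pattern vary, but a routine check that NK cells stain brightly in your dump channel will confirm that the exclusion worked.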